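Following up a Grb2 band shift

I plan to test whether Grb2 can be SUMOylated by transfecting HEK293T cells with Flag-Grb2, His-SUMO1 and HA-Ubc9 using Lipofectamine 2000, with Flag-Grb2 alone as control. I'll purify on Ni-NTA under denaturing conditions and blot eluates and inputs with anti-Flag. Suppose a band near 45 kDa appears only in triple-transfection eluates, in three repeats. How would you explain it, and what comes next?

Denaturing Ni-NTA purification breaks noncovalent interactions, so a Flag protein recovered specifically with His-SUMO1 should be covalently attached to it. Flag-Grb2 runs near 26 kDa, and one SUMO1 adds roughly 15 to 20 kDa on a gel. Your band is therefore best explained as Grb2 carrying a single SUMO1.

Could the tag or overexpression have created it? Flag has two lysines, but neither lies in a SUMO consensus motif, making the tag an unlikely acceptor. Overexpression raises the yield, but you are asking whether Grb2 can be modified, and that is what this assay is suited to show. The reproducible band supports that conclusion.

Next, map the site by changing candidate Grb2 lysines to arginine and looking for loss of the band at equal input. Confirm that the band also disappears with conjugation-defective SUMO1 or coexpressed SENP1. Then move to physiological relevance by immunoprecipitating endogenous Grb2 from denatured lysates containing N-ethylmaleimide and blotting for SUMO1, and use the site mutant to test effects on signalling.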